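Yeast mutants that make few DNA breaks can look surprisingly good at pairing chromosomes after a long meiotic arrest. Some catch up, probably because breaks accumulate during the wait, while others barely improve. So a late comparison can reshuffle a ranking: it includes whatever each strain did in the meantime.

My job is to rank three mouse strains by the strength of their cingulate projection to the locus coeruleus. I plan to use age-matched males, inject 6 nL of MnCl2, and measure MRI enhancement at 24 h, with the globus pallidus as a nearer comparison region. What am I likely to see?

I would also be ranking after a long wait, during which early differences can erode. My strains correspond to the mutants, and the overnight interval to the arrest. But the yeast make up a deficit, whereas my target loses signal, probably through clearance as the injection site empties. I expect understated enhancement. If strains clear manganese differently, which I don't know, the order could change too.

Being far away doesn't make the locus coeruleus late. It enhances by 6 h and has declined at 24 h. The pallidum is still gaining then, possibly through synaptic relays, so it can't reassure me about timing. I'll scan before injection and at 30 min, 6 h and 24 h, normalize intensities, and calculate gains over 30 min. I'll compare strains at 6 h and report separately whether their order holds overnight.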